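When a sortase-anchored protein is released from intact C. difficile with the catalytic domain of the endolysin CD27L, its peptidoglycan stems lack L-Ala and begin at D-Glu. CD27L is a presumed amidase, which should leave L-Ala as the first residue. Predictions based on that annotation are therefore 71.037 Da too heavy per stem.

This error can hide behind a perfect mass match, because a tetrapeptide missing its first alanine has the same formula as an untrimmed tripeptide. The stem giving the strongest signal contains one Ala, one Glu and one meso-diaminopimelate (mDAP), and its alanine is C-terminal.

Why L-Ala is missing is unknown. CD27L might itself cut after L-Ala, or the cells' own hydrolases might trim its products. The same LC-MS/MS analysis works either way.

1. List candidate stems, including dimers, with and without L-Ala.

2. End the protein's peptide at the sorting-motif threonine and add the stem mass. In this kind of digest, expect the main form to add 372.164 Da. Look also for minor coeluting forms: an alanine-free stem adds 301.127 Da, a glycine-ending stem adds 358.149 Da, and a dimer with one alanine adds 673.292 Da.

3. Fragment the main anchor ion. Loss of Glu (129.043 Da) with Ala retained, leaving y ions that carry an extra 243.122 Da, places Glu first. An accompanying loss of 89.05 Da supports a C-terminal Ala. In an untrimmed tripeptide Glu is internal, so that stem is predicted to lose Ala (71.037 Da), or Ala and Glu together (200.080 Da), instead. Rely on concordant ions that the protein's own residues cannot explain.

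4. To confirm the attachment site, fragment the alanine-free form and look for threonine-containing y ions carrying only mDAP (+172.085 Da). Don't count on seeing these from the main form.

Fragments identify the product, but not the enzyme that made it. Stereochemistry is inferred from known wall chemistry.

The missing L-Ala is established only for one overexpressed, tagged protein in one strain. Whether it extends to purified walls, other lytic enzymes or other species is open. Check the residue order in any anchor analysis, and keep untrimmed and sugar-bearing candidates for other preparations.

For a 372.164 Da stem, assign Glu first if it loses Glu while keeping Ala and also shows the 89.05 Da loss. Assign L-Ala first only if it shows the untrimmed pattern instead. If the fragments conflict, or you have only the precursor mass, report the composition and leave the order unresolved.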